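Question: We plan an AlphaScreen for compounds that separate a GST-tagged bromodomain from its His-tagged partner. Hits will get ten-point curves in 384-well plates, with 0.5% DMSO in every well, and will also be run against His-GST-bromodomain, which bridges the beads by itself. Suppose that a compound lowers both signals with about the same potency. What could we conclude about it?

Best answer: Solvent is the usual suspect when two curves fall together, but your DMSO is constant across the doses.

I would look at what the second assay is made of. It leaves out the partner, yet keeps the very protein that you hope your compounds bind. A control can identify an artefact only if the wanted activity has no way of affecting it. While the target is present, a real ligand may change its shape or its association with neighbouring molecules, and the signal may follow.

Your bridge contains the bromodomain, so a falling signal could mean either interference with detection or binding to that domain. Having both tags on one chain is no guarantee, because GST dimerises, and a ligand might alter how the molecules assemble between beads. That mechanism is unproven. There is limited evidence that real binders can inhibit such controls in GTPase HTRF assays, and with beads it remains a suspicion. If it holds, calling your compound an artefact could cost you a true ligand.

So activity without the partner would not establish an artefact, and neither would equal potency, since one binding event could drive both curves. Keep the compound, and run a dose response against His-tagged GST alone. Use it at the same concentration as the bromodomain bridge, with identical beads and buffer. If that signal falls at comparable doses, reject the compound. If it stays flat, you have a candidate binder, although aggregation or denaturation of the domain could give the same pattern. Then measure direct binding to the bromodomain without GST, by SPR or thermophoresis.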